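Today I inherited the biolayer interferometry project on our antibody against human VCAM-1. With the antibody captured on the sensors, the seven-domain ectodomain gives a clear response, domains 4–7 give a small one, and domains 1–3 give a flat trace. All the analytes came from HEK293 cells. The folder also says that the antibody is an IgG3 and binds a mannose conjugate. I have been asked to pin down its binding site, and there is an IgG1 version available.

My temptation is to split domains 4–7 and forget the rest. But that flat trace describes one construct. A domain within it could still bind strongly, even from the same cells, and using sensors instead of plates changes nothing about that. Boundaries might affect access or sugar processing. Neither explanation is established, and precedents are few, so I have to look.

I will run all seven single domains, both large pieces and the ectodomain in one session, buying whatever is stocked. I want two control antibodies per domain, since each validates just its own epitope. Small analytes give smaller responses, so I cannot rank constructs by raw height. I will stay with the IgG3 because switching could cost me binding.

Does it need sugars on this protein? I will compare untouched and mock-incubated analyte with PNGase F-treated and denatured, reduced analyte, all exchanged into running buffer. A drop confined to digestion would say yes, and I will check completeness if some response remains.

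The mannose result must not steer me toward oligomannose sites alone. I need protein from GnTI-deficient cells, with its lower mass verified. If that binds worse, processed glycans are involved.

Then I will mutate every N-linked site in whichever domain responds, one per construct, including the complex ones. For each, I will plot response against concentration over the same range and divide the area by wild type's. Decreases give me candidates, while increases could be unmasking. Glycopeptide mass spectrometry will tell me whether the candidates carry the right class.

Even then I only have a lead. I need single and combined knockouts in the full ectodomain, plus a version without the region. If those bind normally, either the fragment misled me or other sites fill in. Meanwhile, my report will say that it binds the isolated domain and probably touches that glycan.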